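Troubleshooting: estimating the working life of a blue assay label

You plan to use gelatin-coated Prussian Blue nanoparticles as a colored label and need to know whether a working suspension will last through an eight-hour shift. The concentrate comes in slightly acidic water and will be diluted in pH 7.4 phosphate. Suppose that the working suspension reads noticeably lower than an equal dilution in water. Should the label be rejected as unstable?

Rejecting it now could confuse a pH response with decay. With 40 nm cubes coated in human serum albumin, this transfer blue-shifts the peak and trims about a fifth from it in seconds, through a reversible acid-base change. The size and reversibility with gelatin are unsettled, so scan fresh water and buffer dilutions immediately and over five minutes to check for a step.

Start by treating the just-mixed buffer sample, at 690 nm, as 100%. Keep its pH fixed and judge the label by 100 × A(8 h) / A(just mixed).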